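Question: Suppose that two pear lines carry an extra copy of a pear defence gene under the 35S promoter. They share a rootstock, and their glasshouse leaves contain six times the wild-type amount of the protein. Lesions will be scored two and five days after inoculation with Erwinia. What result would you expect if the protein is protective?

Model answer: The sixfold figure belongs to healthy tissue, whereas protection is tested in diseased tissue. Disease can alter gene expression in both the test plant and its control, so a gap measured beforehand may widen or close.

Smaller lesions are therefore expected only if a useful excess persists. Output from 35S can decline in Erwinia-infected pear, and the native gene might be induced. Either could make a protective protein look useless. Results across labs and infections are mixed, for unknown reasons, so this is a suspicion to test in these lines.

Sample the inoculated tissue on both scoring days, with an untreated baseline and matched mocks, from both lines and wild type. Measure transcript and protein with assays that detect native and transgenic products, using references that stay stable during infection. Divide each infected transgenic level by the infected wild-type level, and claim overexpression only where that ratio confirms it.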